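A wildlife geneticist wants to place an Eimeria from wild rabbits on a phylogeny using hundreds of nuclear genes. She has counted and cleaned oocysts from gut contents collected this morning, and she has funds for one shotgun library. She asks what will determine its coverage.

Coverage scales with parasite nuclear DNA divided by total DNA. Sporulation quadruples the numerator within days, keeping pace with organelles, so waiting brings no real organellar penalty. Foreign DNA, however, can make up nearly the entire denominator, and it probably decays over weeks. Hence immediate extraction can waste the library, and most improvement follows well after sporulation.

Extract after five weeks of agitation in 2% potassium dichromate at about 21°C. A gain of several dozenfold is plausible but unverified in rabbit species, so check by weekly qPCR that parasite nuclear copies per nanogram have plateaued.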